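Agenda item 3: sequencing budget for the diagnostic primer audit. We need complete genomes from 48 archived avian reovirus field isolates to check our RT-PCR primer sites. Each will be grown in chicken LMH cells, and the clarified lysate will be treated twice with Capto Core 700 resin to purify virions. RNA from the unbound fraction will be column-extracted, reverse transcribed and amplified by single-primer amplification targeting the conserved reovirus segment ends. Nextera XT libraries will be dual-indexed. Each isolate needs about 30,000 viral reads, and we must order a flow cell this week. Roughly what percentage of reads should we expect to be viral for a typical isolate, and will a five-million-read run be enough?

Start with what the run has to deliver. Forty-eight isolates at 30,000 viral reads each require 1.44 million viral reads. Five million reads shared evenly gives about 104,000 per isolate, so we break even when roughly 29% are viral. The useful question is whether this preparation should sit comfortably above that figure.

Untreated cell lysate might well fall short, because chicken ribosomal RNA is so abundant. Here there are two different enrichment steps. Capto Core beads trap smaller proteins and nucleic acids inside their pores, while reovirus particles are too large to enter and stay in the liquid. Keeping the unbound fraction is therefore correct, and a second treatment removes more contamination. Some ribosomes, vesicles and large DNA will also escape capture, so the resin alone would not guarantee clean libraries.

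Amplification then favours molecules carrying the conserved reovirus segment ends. But does favouring viral molecules make them the majority? That depends on how outnumbered they are to begin with. The ribosomes that escape the beads carry the most abundant RNA in the cell, and a short priming sequence can find partial matches along it. If host templates lead by a thousand to one, even a twentyfold preference leaves the library about 2% viral.

Those numbers are only an illustration, and the true share could not be calculated from this plan. What limited experiments on field isolates have found is that this preparation commonly gives just a few percent, while adding chicken rRNA depletion usually gives over half. A small test run would show this, provided it uses field isolates, since a culture-adapted strain can look much better. At 3%, each isolate would receive about 3,100 viral reads, a tenth of what it needs.

Expect a few percent viral reads, so the run will probably fall at least several times short. Add chicken rRNA depletion before reverse transcription, which should bring five million reads within reach, and test a few field isolates before preparing the rest.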